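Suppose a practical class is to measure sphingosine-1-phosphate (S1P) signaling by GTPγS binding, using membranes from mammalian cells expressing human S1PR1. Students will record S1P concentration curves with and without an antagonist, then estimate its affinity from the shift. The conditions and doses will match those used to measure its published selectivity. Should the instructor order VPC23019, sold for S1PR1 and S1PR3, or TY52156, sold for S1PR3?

The signal arises from receptors occupied by agonist. Let A be the free S1P concentration and B that of a competitive antagonist, with dissociation constants KA and KB. At equilibrium, the fraction occupied by S1P is

f = A / [A + KA(1 + B/KB)].

Restoring a given signal therefore takes r times as much S1P, where r = 1 + B/KB. Each receptor has its own KB, so a drug is selective when B exceeds KB for its targets but stays well below KB for the rest. A selectivity label thus belongs to particular receptors and exposures.

In zebrafish embryos bathed at 50–100 µM, these labels can fail, for unknown reasons. VPC23019, for instance, appears to rescue even S1pr2 and S1pr5a overexpression, so naming a subtype there takes titration and genetics.

The class, however, will use a human receptor under the conditions where the label was measured, so the published affinities apply. Order VPC23019, obtain r by dividing the EC50 with antagonist by the EC50 without it, and calculate KB = B/(r − 1).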